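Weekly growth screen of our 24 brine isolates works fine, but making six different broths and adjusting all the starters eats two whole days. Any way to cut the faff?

I'd make the broths from shared stocks and stop adjusting starters individually, which should get preparation down to about half a day.

1. Make media monthly. Assuming the broths differ mainly in salt, mix sterile 5x nutrient base with sterile 25% brine and water, which covers up to 20% salt. Check the final pH and add other variables from stocks. If the recipes are unrelated, batch each and store weekly portions.
2. Freeze the isolates as single-use glycerol plates in your screening layout, so each week begins with one thaw.
3. Grow starters to early stationary phase in a deep-well block, using a broth they all tolerate. Give slow growers their own block and a head start.
4. Dilute them all 1:100 with a multichannel pipette, recording starter ODs instead of adjusting them. A twofold difference shifts the curve by one doubling, with little effect on growth rate or final yield.
5. Screen in 96-well plates if you have a reader. One plate per broth holds all 24 in triplicate plus blanks. Seal and humidify them, as evaporation raises salinity.

If you score lag time or a single early OD, inoculum size still matters, so have a spreadsheet calculate dilutions from one plate read. Run the old and new methods together once to check that the isolates rank the same.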